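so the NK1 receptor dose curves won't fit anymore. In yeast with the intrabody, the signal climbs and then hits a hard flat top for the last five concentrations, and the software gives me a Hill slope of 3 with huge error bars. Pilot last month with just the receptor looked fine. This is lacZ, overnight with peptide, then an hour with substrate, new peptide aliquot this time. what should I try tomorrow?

Your lacZ readout is probably saturating, which clips the curve and inflates the Hill slope. Some intrabodies raise maximal output in yeast severalfold, probably by helping more receptor reach the surface, so your pilot's settings may no longer suit this strain.

1. Read the substrate reaction every few minutes and fit initial rates, or stop at 10 to 15 minutes. Also run the top doses with fivefold and tenfold less culture. If the plateau spreads out, the readout was clipping.
2. If it stays flat at proportionally lower signal, the cells are probably at their maximum. Extend the series 100-fold lower in threefold steps, and try a four-hour induction.
3. Include the receptor-only strain with both peptide aliquots, if you have any old stock, to check for a concentration difference. Comparing the two strains on the same aliquot will show whether the intrabody raises output.

Check your existing raw values first, since absorbances stuck around 2 to 3 point to the reader's limit.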